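Can tissue be fragile and still look perfect? Zebrafish larvae given a muscle-wasting steroid can have normal-looking fibres, which detach once warming sets the animals swimming. Resting larvae probably put too little strain on them. Appearance during an easy life says little about what a structure can withstand.

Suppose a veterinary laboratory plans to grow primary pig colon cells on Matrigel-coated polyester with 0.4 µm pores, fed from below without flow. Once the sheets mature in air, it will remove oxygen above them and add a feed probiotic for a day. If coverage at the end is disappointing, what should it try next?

The sheets in air correspond to resting larvae, and oxygen-free coculture to the swim. Their earlier good looks would wrongly clear the membrane, shifting blame to the probiotic. Human colon sheets on this support do break down at that transition, though in pigs this remains a suspicion.

Try the remedy used for human cells: 8 µm polyester with a thin collagen I film, since big pores alone prevent confluence there. Pretreat with plasma, aminosilane and glutaraldehyde for anchorage, gel 1 mg/mL neutralised collagen, dry at 40 °C for at least five hours, rinse and coat with Matrigel. Run both supports through the entire exposure. If the suspicion is right, the film should preserve more of the sheet.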